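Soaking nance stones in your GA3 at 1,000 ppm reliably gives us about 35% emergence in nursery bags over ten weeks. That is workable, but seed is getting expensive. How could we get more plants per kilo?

I'd first try gently cracking the stones in a vice before your usual soak, which lets GA3 reach the seeds and weakens the wall they must push open. Stop at the first hairline split, as the seeds crush easily.

Before that, open 50 unsown stones and 50 that failed. Plenty of firm, white seeds among the failures means there is room to improve. Many empty stones call for a better source, while seeds that rot only after sowing call for better drainage.

These are also worth doing:

- Sow in trays of warm, clean sand and prick out early. A stone can hold up to three seeds, so you can pot up seedlings you would otherwise thin.
- Keep ungerminated stones for another two or three months, and soak them again to bring on stragglers.
- Try 2,000 ppm for 24 hours if cracking is too laborious, watching for leggy seedlings.
- Ask for stones from fully ripe fruit, and cut a sample before buying.

Compare cracking and the stronger soak against your current method, using four lots of 50 stones each under normal nursery watering. Keep the main crop on your present recipe until something beats it on usable plants per kilo.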